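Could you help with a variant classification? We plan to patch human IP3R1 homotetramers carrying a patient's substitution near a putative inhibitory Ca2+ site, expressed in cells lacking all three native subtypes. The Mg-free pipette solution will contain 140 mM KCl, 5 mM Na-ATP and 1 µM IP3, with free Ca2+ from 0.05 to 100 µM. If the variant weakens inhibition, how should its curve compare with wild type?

Contamination by native channels would be the usual concern, but your host cells have none. I am more interested in the fact that you will test one control on a protein while holding another at its maximum. When two inputs govern the same output, saturating one can conceal a fault in the other, so that normal and altered proteins behave alike.

Here the second input is free ATP, which tunes the receptor's Ca2+ sensitivity with an EC50 of about 150 µM. Without Mg2+, you have roughly thirty times that. At this level, mutants of one putative inhibitory site shut down just like wild type, although they resist inhibition at lower ATP. The reason is unsettled, and I can only suspect that your variant will do the same. Still, you could get overlapping curves and report a damaging substitution as functionally normal. Changing IP3 does not uncover the known defect, so it would be no safeguard.

Make your primary comparison at 100 µM Na-ATP, keeping 1 µM IP3. Peak activity should barely fall, but it will move to around 1–10 µM Ca2+, so include 30, 100 and 300 µM and concentrate recordings where wild type declines. Use a suitable chelator, and recalculate and measure free Ca2+ at each ATP level. Keep 5 mM ATP as a second condition. If the variant selectively weakens inhibition, look for normal activation and a higher open probability above 10 µM Ca2+ in the 100 µM ATP series.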